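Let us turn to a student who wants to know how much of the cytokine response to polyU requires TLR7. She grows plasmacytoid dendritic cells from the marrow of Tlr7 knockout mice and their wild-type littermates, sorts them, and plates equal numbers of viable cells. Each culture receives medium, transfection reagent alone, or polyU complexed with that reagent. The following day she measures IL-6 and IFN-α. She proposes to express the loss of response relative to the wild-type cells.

Compare the knockout directly with the wild type, just as she proposes. Choosing the reference is the decision that matters most, and hers is sound.

You may remember that this question needs extra care when TLR7 is blocked with the phosphorothioate oligonucleotide IRS661. Its conventional 15-mer control can stimulate mouse pDCs, raising IL-6 in the reference wells even while agonist-driven IFN-α appears normal. The evidence for that is limited, but it is good reason to use an equimolar scramble and test it on every cytokine, with and without agonist.

Now look at how our student removed TLR7 activity. She did it genetically. There is no antagonist in her wells and no control oligo to stimulate her reference cells. A scramble would have nothing to control for, so she can proceed with the ordinary analysis.

She begins by converting her readings to concentrations, using dilutions that fall within the standard curve. She then averages technical replicates, so that each mouse contributes one value per condition and cytokine.

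Next, she compares reagent alone with medium to see the background from delivery. For each mouse, she subtracts the reagent-only value from the polyU value, which leaves the response attributable to the RNA.

She then calculates the fraction lost as 1 − (mean knockout response / mean wild-type response), separately for IL-6 and IFN-α. She attaches a confidence interval, treating mice as the independent units and accounting for culture day if the work was done in batches.

Finally, she plots the individual animals and reads the result in the usual way. A value near one means that nearly all of the response requires TLR7 under these conditions. A clearly smaller value means that some response persists without the receptor. The wells she already has are the right ones to answer her question.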